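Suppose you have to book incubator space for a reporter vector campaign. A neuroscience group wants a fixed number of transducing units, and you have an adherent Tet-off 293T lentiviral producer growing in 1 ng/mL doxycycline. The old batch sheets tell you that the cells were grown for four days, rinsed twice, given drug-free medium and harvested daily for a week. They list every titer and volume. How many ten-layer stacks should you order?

Take the rinse out of the induction before you size anything. These cells hold on weakly, and washing tends to lower the week's yield and make it less repeatable, probably because each pair of hands disturbs the layer differently. Plan from those sheets and you may be buying stacks to cover an avoidable loss.

Where does the repressor go, then? Leave 15 mL behind, add 1,200 mL, and you have 15/1,215 of the starting concentration, about 0.01 ng/mL, ignoring what the cells hold. Tomorrow you dilute it again.

So run a few pilot stacks. Drain them gently and refill at once, slowly, with warm complete medium lacking doxycycline. Throw away the first day's supernatant, refeed, and collect daily from 48 hours until the layer is coming away. Multiply each titer by its volume and add them up. Divide the order by that total per stack, allowing for purification losses, and round up.

Use ten-layer pilots, since single layers can overpromise. And don't simply add a bonus to the old figures. The evidence is too thin to say how much you will gain.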